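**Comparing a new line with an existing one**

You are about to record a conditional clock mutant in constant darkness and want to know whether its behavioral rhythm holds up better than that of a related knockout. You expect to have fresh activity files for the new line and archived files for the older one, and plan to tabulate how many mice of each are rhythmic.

The same genotype can score differently at different stages of a recording. In one AVP-specific Bmal1 knockout line, wheel rhythms fade beyond detection in most mice after about 10 to 20 days of darkness. Motion sensors appear to show a lingering weak rhythm, though the assay isn't established as the reason. Unmatched files can therefore suggest a false genotype difference.

**Inspect first.** Confirm that both datasets share assay, prior lighting, days in darkness and scoring window. If they can't be aligned, record the lines together.

**Procedure.** Collect roughly four weeks in darkness. Compute periodograms for the last seven days, and read the actograms for the timing of any loss, bearing in mind that a week may miss weak cycling. Make sure controls pass and mutants are active enough to score. List assay and window beside every fraction.

**Local check.** Outcomes differ among labs, and other mutants may not fade. Randomize your mutants and littermates to sensor-equipped cages with or without wheels for five dark weeks, scoring the first and last 7 and 14 days.

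**Decision.** Report both assays if they disagree. Otherwise, choose one and compare the lines on identical late windows.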